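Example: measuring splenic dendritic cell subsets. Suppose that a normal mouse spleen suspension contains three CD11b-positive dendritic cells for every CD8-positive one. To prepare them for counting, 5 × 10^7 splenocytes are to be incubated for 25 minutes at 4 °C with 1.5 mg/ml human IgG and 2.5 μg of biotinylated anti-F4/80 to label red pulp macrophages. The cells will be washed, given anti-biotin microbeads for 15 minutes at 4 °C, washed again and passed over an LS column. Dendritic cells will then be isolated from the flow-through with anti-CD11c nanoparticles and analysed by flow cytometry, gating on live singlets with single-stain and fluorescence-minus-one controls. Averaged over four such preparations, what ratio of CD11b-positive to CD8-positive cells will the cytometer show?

I need to work out whether both subsets pass through the first column equally well. F4/80 is brightest on red pulp macrophages, but it is not exclusive to them. Many splenic CD11b-positive dendritic cells express it at low to intermediate levels, whereas CD8-positive ones are essentially negative. Human IgG blocks Fc receptors, but it does nothing to prevent this specific binding.

Is that weaker labelling enough to matter? I calculate that 2.5 μg of antibody is about 10^13 molecules, or 200,000 per splenocyte, and only a minority of cells carry the antigen, so the macrophages are unlikely to use it up. Each antibody bears several biotins for the beads to bind. An LS column retains dim cells less efficiently than a dedicated depletion column, so some will escape, but I still expect substantial capture. Losing a third of the CD11b-positive cells would turn 3:1 into 2:1, and losing two thirds would give 1:1.

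I also wonder whether CD11c selection shifts the ratio, but both subsets express CD11c strongly, so any bias there should be small. The cytometry controls cannot reveal cells left on the column, and averaging four preparations simply repeats the loss.

I therefore expect a ratio clearly below 3:1, at a rough guess between 1:1 and 2:1, with the exact value depending on column retention. To measure the true ratio, I would stain undepleted splenocytes and exclude macrophages by gating out autofluorescent, F4/80-bright cells. Staining the retained fraction for CD11c, MHC II and CD11b would confirm where the missing cells went.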